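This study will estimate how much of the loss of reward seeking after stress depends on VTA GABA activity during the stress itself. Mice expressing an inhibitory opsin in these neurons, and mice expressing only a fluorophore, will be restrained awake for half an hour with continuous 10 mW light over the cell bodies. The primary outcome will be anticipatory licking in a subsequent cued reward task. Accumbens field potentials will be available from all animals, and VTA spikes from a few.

The licking comparison depends on inhibition spanning the restraint, so the opsin will be eNpHR3.0. Its effect in this setting lasts 30 minutes and is sufficient to alter later behavior. With the common alternative, eArch3.0, the effect on accumbens oscillations weakens over one minute, and we suspect that using it could sell these neurons short.

Eligible animals will be Vgat-Cre mice given Cre-dependent AAV5 bilaterally (0.5 µL per site, −3.4 mm AP and ±0.5 mm ML from bregma, 4.5 mm beneath the brain surface). They will receive 200 µm, 0.22 NA fibers about four weeks later, recover, and complete testing six to eight weeks after injection. Both groups will get identical 561 nm light.

Because results are not uniform across laboratories, we will analyze persistence before behavior. Units will first be screened with one-second pulses and ten-second gaps. We will retain those whose decrease exceeds 95% of the differences generated by 30,000 shuffles of light-on and light-off bins. Passing this screen establishes only that a unit responds.

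The decisive analysis will follow those units through the whole exposure. Each bin's rate will be divided by the light-off rate during restraint, multiplied by 100, and compared with 100% in a one-sample t test. The Bonferroni threshold will be 0.05 divided by the number of bins. Early, late and post-light values will be reported separately, including any residual firing.

Accumbens power near 4 Hz will be treated likewise, using restraint data only, since inhibition does not lower it in a familiar environment. Spikes will take precedence if the measures disagree, as the rhythm might recover despite continued inhibition.

If suppression fades or firing rebounds, our first try will be a shorter exposure, with validation of another inhibitor as the fallback. We will estimate the group difference in licking once suppression is confirmed through the final bin.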